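A measurement with several contributors overstates any one that is given sole credit. On a binding sensor, falling signal is read as ligand letting go. Some enzymes, when densely packed there, probably assemble and cut their ligand, so escaping fragments add to the apparent dissociation and binding looks too weak.

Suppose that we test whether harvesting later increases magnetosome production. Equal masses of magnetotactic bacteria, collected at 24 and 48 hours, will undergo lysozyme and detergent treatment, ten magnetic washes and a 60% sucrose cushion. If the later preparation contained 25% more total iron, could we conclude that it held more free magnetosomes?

Magnetosomes get sole credit for the iron here, as dissociation does for the falling signal. Unlysed cells, like the fragments, may contribute unnoticed, so older cells could appear more productive simply by lysing less well.

The conclusion would be premature. Intact cells can survive this entire purification, and magnetite may make up only 25–45% of their iron. At 90% lysis, the predicted overestimate reaches 25–45%.

1. Count DNA-stained cells before and after disruption to find each unlysed fraction, u.
2. Estimate the largest fractional excess as u/[0.25 × (1 − u)], and credit no difference within it.
3. If electron microscopy reveals cells, apply cold, pulsed sonication for 20 minutes, repurify and measure iron again.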